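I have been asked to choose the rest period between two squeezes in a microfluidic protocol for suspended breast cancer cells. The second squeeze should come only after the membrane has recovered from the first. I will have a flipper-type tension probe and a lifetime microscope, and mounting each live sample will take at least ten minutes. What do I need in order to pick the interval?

I need earlier samples than live mounting allows. In suspended MCF-7 cells, a lifetime rise survives fixation a minute after squeezing but is absent with fixation ten minutes later, so I could miss the entire recovery.

I'll first check that hypoosmotic cells read longer than isotonic ones, both live and fixed. If they do, I'll stain live and fix aliquots at 1, 3, 6 and 11 minutes in 4% paraformaldehyde for 15 minutes at room temperature. Provided an early rise appears, I'll choose the first interval that matches identically fixed, unsqueezed controls.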